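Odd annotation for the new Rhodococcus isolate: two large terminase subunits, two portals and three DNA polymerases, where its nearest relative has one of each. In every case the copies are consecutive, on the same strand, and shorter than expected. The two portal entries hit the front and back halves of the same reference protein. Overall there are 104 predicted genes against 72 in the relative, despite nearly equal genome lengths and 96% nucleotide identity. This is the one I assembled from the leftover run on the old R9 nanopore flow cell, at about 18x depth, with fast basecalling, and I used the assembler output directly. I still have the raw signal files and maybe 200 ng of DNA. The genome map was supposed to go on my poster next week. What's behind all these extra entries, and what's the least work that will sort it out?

These are almost certainly single genes split by frameshifts, because fast R9 basecalling at 18x without polishing leaves many indels, especially in homopolymers.

- Rebasecall the raw signal with the super accuracy R9.4.1 model, using Guppy or an older Dorado release that supports it.
- Reassemble with Flye, polish with the matching Medaka model, and reannotate. This should take about a day.
- Check that the fragments merge and the count falls toward 72. Inspect remaining breaks against the reads and the relative, since an occasional one could be a real intron.

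Some errors will probably survive at this depth, so save the DNA for Illumina sequencing and polish with Polypolish before deposition. Your 200 ng is plenty. For the poster, merge any leftover fragments by homology and label the map as a draft.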